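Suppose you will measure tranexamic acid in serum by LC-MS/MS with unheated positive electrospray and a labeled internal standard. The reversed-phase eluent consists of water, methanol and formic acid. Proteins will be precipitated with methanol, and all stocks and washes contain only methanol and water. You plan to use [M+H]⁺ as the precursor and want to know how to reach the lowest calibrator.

Question 1. When does choosing [M+H]⁺ miss most of this drug's signal?

It does so when acetonitrile-rich eluent enters an unheated positive electrospray source. The main ion is then [M+ACN+H]⁺, which lies 41 m/z units higher and takes a greater share as LC flow increases. In that setting, a large adduct calls for comparing both precursors in low-level spiked matrix.

Question 2. Does that apply to this serum method?

No. The drug and source fit, but the eluent, samples and washes contain no acetonitrile. An acetonitrile adduct cannot form, so there is no signal to recover with a transition for it, and no reason to slow the pump on its account.

Question 3. How should you proceed, including if the lowest calibrator is weak?

Confirm the precursor during ordinary tuning, optimize collision energy, and calibrate on area ratios to the internal standard. For a weak response, check extraction recovery, ion suppression, peak shape and source cleanliness. Go ahead with [M+H]⁺, and verify accuracy and precision at the bottom of the range.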